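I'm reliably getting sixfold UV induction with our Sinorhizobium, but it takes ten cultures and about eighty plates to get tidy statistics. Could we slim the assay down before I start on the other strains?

Yes. A reliable sixfold effect should need only four cultures and about 20 plates per strain, provided the others are similarly well behaved.

1. Start four cultures from separate colonies and split each into UV and untreated halves. Independent cultures supply your statistical power, so cut duplicate plates first.

2. Use one selective plate per half, making eight. Choose volumes from your existing data to give roughly 30 to 200 colonies, which probably means plating about six times more of the untreated sample. For an unfamiliar strain, add a second plate at a tenfold different amount on the first run.

3. Do viable counts by spotting 10 µL drops of serial dilutions in triplicate, with one plate per half, making another eight. Dry the plates well and count early, before the mucoid colonies merge.

4. Calculate the log of the UV to untreated frequency ratio for each culture, and report the mean with its confidence interval, converted back to fold change. Use a t test on those logs, since a two-sided rank test can't reach significance with four pairs.

5. Include your current strain in each batch as a positive control, and leave the growth phase and recovery conditions alone.

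Before changing anything, repeatedly draw four cultures at random from your old data, using one plate from each, and see how often you reach the same conclusion. If it's at least nine times in ten, go ahead. Otherwise use five or six. A small starting inoculum helps by making it less likely that you carry in existing mutants.

Each new strain also needs a quick check of sensitivity to your selective antibiotic and of UV survival, spotted straight from the irradiated suspension, since the same dose may kill very differently. Heavy killing may hide induction even when your positive control works, so retest weak or negative strains at lower doses with good survival (try a fifth and a twentieth of yours) before adding cultures. If you have many strains, screen with three cultures and follow up the interesting ones. Keep eight to ten cultures for resolving twofold differences or confirming that a strain shows no response across those doses.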